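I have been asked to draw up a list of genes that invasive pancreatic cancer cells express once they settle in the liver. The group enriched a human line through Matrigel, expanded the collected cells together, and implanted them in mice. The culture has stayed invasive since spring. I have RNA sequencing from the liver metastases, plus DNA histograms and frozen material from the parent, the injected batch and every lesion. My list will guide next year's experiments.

First I must establish whose descendants these metastases are. Months of stable invasion do not exclude parental-like cells, and if those seeded the liver, my list would describe them. I'll look for a DNA peak distinguishing the enriched cells, calculate its fraction among human tumor nuclei, and compare the injected batch with each lesion. Since ploidy can change, I'll confirm ancestry with a copy-number marker. Only lesions dominated by the enriched cells can support the requested list from bulk RNA. If none qualify, I'll tell the group before ranking any genes.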